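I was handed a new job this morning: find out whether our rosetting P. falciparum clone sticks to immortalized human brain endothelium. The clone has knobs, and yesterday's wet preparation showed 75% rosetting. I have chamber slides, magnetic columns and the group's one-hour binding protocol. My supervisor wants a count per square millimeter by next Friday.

What will actually touch the monolayer? If I add trophozoites, probably their uninfected partners, so a blank slide would tell me little. The magnet won't help, because purified infected cells clump together. Pipetted rosettes reform at once, and heparin might block the binding I want. I need the parasites in place before they display PfEMP1.

So I'll use synchronized rings, unpurified, at 5% parasitemia and 1% hematocrit, with 500 µL of heparin-free endothelial medium per well. They'll stay overnight at 37°C in 5% CO₂, until smears show pigmented trophozoites.

Their grip will be weak, so I mustn't rinse. I'll take off the chambers and prop the slide upside down in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes, then fix, stain and count ten or more preset fields.

This rests largely on one line and hasn't worked in every lab. I'll check it against the short assay, with binding and nonbinding nonrosetting controls at both stages, and immunostain to confirm that the bound cells carry the rosetting variant.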